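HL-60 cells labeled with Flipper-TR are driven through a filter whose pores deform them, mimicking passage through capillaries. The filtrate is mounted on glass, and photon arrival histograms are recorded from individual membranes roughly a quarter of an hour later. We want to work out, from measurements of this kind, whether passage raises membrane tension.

Each histogram is described by I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2). Call the lifetime contributing most photons τ. It reflects lipid packing and generally lengthens when a cell membrane is stretched.

Suppose passage raises τ by Δ, and assume for illustration that recovery is exponential with time constant T. After a wait w, the remaining shift is Δ·exp(−w/T). If T is a few minutes, a quarter of an hour leaves almost nothing.

Paraformaldehyde can preserve a lifetime difference in cells stained alive. Fixing after a delay d therefore gives a shift of roughly f·Δ·exp(−d/T), where f is the fraction retained. Three rules follow.

First, minimize d. Collect the filtrate directly into fixative, at a final 4% for 15 minutes at room temperature, and treat unfiltered and recovered cells identically.

Second, verify that f exceeds zero, since retention has not been widely tested. Cells fixed while swollen in half-strength PBS should read above those fixed in full-strength PBS.

Third, because f is unknown, report relative shifts between fixed groups without converting them to absolute tension.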